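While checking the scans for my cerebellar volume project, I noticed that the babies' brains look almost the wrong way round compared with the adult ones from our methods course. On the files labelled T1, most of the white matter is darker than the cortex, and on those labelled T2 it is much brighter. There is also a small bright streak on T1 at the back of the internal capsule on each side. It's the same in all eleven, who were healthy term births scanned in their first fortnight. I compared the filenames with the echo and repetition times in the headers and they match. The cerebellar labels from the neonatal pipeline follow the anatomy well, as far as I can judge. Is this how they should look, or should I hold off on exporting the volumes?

Yes, that is how healthy newborn brains should look, so go ahead and export. Their white matter is mostly unmyelinated and very watery, making it darker than cortex on T1 and brighter on T2. The adult pattern emerges over the first year on T1 and by about two years on T2.

The bright streak is early myelin in the posterior limb of the internal capsule, which is expected at term. You may see similar brightness in the dorsal brainstem and cerebellar peduncles.

Neonatal pipelines are built for this contrast, and you've already checked that the labels follow the anatomy. Export postmenstrual age at scan alongside the volumes, because the cerebellum grows fast enough for a week or two to matter.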